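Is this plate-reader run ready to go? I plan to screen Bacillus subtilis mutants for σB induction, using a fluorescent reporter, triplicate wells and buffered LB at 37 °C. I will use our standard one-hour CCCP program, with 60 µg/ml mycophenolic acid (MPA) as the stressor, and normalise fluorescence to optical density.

Best answer: You have swapped the trigger but kept the run length. If the new trigger acts more gradually, capable samples get recorded as nonresponders. Horse blood poses this problem: its immune cells' oxidative burst peaks unexpectedly late, so windows borrowed from other mammals stop while it is still climbing.

I suspect that even your wild type would look negative, hiding any real mutants. In a mother machine, 40 µM CCCP gives a short-lived response, half-maximal at about 20 minutes. Your MPA dose needs about 190 minutes and then stays high. Bulk cultures are slow too, but plates need their own timing.

First read wild-type and solvent wells every 10 minutes for at least 10 hours, starting dilute, since starvation also activates σB. Then score the screen on the MPA plateau.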